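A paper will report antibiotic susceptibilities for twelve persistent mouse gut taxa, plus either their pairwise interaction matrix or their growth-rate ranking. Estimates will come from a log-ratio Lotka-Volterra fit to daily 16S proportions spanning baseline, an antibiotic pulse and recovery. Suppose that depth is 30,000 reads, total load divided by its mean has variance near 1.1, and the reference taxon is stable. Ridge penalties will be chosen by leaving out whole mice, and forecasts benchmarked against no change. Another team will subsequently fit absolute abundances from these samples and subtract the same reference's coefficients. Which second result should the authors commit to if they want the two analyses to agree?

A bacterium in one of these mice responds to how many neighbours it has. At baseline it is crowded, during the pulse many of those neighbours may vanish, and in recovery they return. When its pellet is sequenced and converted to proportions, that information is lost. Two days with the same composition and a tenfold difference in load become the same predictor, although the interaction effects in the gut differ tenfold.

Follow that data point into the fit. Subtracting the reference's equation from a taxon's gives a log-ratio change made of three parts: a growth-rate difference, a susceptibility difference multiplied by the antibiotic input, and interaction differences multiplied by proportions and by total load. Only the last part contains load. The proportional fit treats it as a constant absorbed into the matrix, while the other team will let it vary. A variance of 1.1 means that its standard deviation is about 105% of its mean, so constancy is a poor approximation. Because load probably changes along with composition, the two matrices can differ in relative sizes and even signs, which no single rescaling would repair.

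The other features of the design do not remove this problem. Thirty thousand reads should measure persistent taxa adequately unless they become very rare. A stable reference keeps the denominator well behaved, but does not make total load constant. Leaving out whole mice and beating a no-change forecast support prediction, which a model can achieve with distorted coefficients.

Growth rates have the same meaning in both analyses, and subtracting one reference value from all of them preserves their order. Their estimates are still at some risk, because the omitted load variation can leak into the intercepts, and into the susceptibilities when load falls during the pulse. Does anything keep that leak small? Nothing in the design does. The proportions in each sample add to one, so raising a taxon's growth rate while lowering its whole interaction row by the same amount gives an identical fit. The ridge penalty picks among those alternatives, and it need not pick the value that absolute abundances would support. That puts the whole ranking in doubt, although it does not prove that the matrix will do better.

For that comparison one has to rely on what has been found experimentally. With antibiotic-driven load swings of roughly this size, agreement on growth rates can disappear altogether while the broad pattern of interactions survives, and forecasts can remain good throughout. Little evidence stands behind this, and the reason for it has not been tested.

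The authors should commit to the interaction matrix, stated relative to the reference, and treat the signs of small coefficients as unresolved. Plotting their entries against the other team's, once available, will show how well the matrix has carried over in this experiment.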